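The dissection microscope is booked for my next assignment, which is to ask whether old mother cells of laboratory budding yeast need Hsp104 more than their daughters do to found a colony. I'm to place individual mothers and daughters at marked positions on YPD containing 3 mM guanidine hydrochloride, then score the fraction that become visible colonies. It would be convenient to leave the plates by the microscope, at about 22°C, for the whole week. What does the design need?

Above all, it needs the colonies to grow at 30°C. Placing cells with a needle still leaves me measuring colony growth on rich agar, and near 22°C, 3 mM guanidine inhibits that growth in wild-type laboratory yeast and can block it completely. At 30°C it has little effect. An empty position on a cool plate wouldn't tell me that the cell needed Hsp104, and two empty grids would hide any difference with age.

Is there a biological reason to stay cool? No, the strain grows well warm and the question is about age. If there were, I'd first compare wild type on 0 and 3 mM at both temperatures. On finding inhibition only in the cold, I'd try 0, 0.5, 1, 2 and 3 mM with single cells, then check that the highest tolerated dose still inhibited Hsp104. There might be no such dose. Carrying plates down the corridor is much easier.

So these are my steps.

1. I'll make one batch of YPD agar and bring half to 3 mM with guanidine dissolved in water.

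2. I'll array wild-type mothers and daughters on both media. Old cells sometimes fail anyway, so each age group needs its own drug-free baseline.

3. I'll spot dilutions of an ordinary wild-type culture on companion plates from that batch, expecting nearly equal growth with and without drug.

4. I'll array age-matched cells of an HSP104 deletion on plain YPD, as the genetic test of dependence.

5. For each age group, I'll divide the fraction forming colonies with drug by the fraction without it, and compare that with the effect of the deletion.

I'm reserving a shelf in the 30°C incubator today, and every plate goes onto it as soon as its cells are in position.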